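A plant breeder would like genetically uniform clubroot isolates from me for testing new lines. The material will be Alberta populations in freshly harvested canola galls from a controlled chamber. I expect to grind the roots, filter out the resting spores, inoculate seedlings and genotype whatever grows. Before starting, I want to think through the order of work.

Those fresh galls still have their spores packaged in host cells, and grinding would destroy the packages. If, as I expect, a cell holds mostly one genotype, grinding also undoes sorting already done for me. One washed cell's spores establish about nine times in ten and usually yield a nearly pure isolate, while individual spores can mostly fail. I will therefore digest the tissue gently, rinse intact cells, and break each separately for its own pot. The breeder gets only isolates that read clean at markers mixed in the parent.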